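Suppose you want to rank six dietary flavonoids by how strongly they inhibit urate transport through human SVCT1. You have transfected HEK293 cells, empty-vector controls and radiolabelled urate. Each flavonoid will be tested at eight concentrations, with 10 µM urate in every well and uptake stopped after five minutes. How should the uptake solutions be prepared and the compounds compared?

Prepare the solutions in ordinary Krebs–Ringer buffer at pH 7.4. Buffer choice becomes difficult when a saturation curve needs millimolar urate, which dissolves poorly at neutral pH. In that case pH 10 is worth checking, since SVCT1 in these cells can maintain five-minute tracer uptake there. Here only the inhibitor concentration rises, and 10 µM urate dissolves readily. Match sodium and solvent across wells, subtract empty-vector uptake, and express each rate as a percentage of the solvent control. Fit the inhibition curves and rank the compounds by their IC50 values at pH 7.4.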